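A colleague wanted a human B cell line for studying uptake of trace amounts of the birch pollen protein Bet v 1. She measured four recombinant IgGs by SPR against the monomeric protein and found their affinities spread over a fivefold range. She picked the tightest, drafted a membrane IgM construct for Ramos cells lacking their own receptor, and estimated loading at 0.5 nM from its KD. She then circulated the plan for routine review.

Most people would begin with the lowest KD, as she did, and that is a fair way to discard very poor binders. It cannot settle a fivefold spread. Once antibodies sit in a B cell membrane, their order can change, even with monomeric protein and the same receptor density. Her loading estimate could also be far off.

I recommend expressing all four in Ramos cells, alongside an irrelevant receptor. She should label surface IgM with a Fab and compare cells within one tight intensity window. She can then titrate singly biotinylated Bet v 1 from below 0.5 nM to a plateau, and repeat with unmodified protein and a noncompeting detection antibody. Washes must be brief and equally timed. The clone to keep is the one reaching the largest fraction of its plateau at 0.5 nM, after background subtraction. Following loss of label in excess unlabeled protein will give koff and a supporting half-life, 0.693/koff.

This concern rests on limited work with insulin, so her first choice may survive. The cell comparison will show whether it does.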